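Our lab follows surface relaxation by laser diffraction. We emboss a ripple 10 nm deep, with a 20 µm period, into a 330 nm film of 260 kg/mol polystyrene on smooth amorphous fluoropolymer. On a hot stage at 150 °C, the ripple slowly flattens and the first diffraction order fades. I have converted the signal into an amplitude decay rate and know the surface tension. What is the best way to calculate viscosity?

Most people would use the no-slip decay rate, γh³q⁴/(3η), with surface tension γ, thickness h and wavenumber q. Here that underestimates the viscosity η about fourfold. Your ripple drives gentle capillary flow like a levelling step, so expect suppressed but substantial slip. Above roughly 100 kg/mol, the slip length b plateaus at 300–350 nm, on the scale of monomer size times monomers between entanglements. Tens of nanometres applies only to short chains. Use η = γq⁴(h³ + 3bh²)/(3Γ), where Γ is your amplitude decay rate. Since these values come from steps, verify with an identical ripple on bare silicon.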